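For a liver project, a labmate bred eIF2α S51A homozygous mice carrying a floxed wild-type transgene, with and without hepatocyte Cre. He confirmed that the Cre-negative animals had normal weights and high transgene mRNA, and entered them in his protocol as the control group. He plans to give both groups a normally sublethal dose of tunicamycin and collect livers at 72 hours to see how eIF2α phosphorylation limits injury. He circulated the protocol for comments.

He could lose both groups before collection. A transgene that supports ordinary life can still fail lethally under ER stress, because a large excess of mRNA may add only a little wild-type protein to the mutant pool. His controls may simply die later than the deleted mice, hiding much of the pathway's importance.

The essential change is to breed heterozygous carriers with and without Cre, and make the Cre-negative heterozygous littermates the reference. Rescued homozygotes become a separate, possibly impaired group.

He should also blot liver for total eIF2α. With R as the fold change over mice lacking the transgene, (R − 1)/R estimates the wild-type share, assuming unchanged mutant protein. Less than half is a warning, though no protective threshold is known.

Next, he should pilot all four genotypes with frequent checks and humane endpoints, following eIF2α phosphorylation, CHOP, ALT, AST, TUNEL and cleaved caspase-3. Collection at 24 hours or earlier is a sensible start, while 72 hours requires a full-length pilot at a lower dose. The evidence rests on one line, so his may rescue fully, but only matching heterozygotes in signaling, injury and survival would show that.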